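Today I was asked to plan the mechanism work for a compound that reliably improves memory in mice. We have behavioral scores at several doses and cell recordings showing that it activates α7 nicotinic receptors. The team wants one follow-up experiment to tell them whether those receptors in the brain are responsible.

Most people would start by injecting methyllycaconitine. But 10 mg/kg may cover only about one brain α7 receptor in six, so an unchanged benefit would leave me undecided. I will instead try NS-6740, which can occupy nearly all of them at 10 mg/kg subcutaneously, against a low, effective compound dose. Because the evidence is limited and varies between labs, I will first check forebrain radioligand binding in separate, identically dosed mice. Occupancy is 1 − treated/vehicle specific binding, and I need it near 1 before trusting a negative result.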